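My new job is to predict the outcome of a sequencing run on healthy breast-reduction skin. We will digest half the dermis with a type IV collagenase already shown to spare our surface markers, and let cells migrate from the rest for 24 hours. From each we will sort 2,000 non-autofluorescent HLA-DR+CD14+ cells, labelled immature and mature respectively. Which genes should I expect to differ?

The obvious worry is that the enzyme strips our markers, but this preparation has been tested. What bothers me more is that the second sample consists only of cells that travel. When sampling moves from one part of a varied population to another, the trend bends toward the newly sampled part.

Ocean temperatures along ships' plankton-survey routes can stay flat or fall while the region warms, possibly because the routes drift into colder water.

Our drift would be toward dendritic cells. The digest holds both CD1c− macrophages, which have little CCR7, and CD1c+ dendritic cells, and they differ in hundreds of genes. If only the latter emigrate, I expect macrophage genes to fall and dendritic genes to rise, on top of real maturation. With macrophages supplying a third of the digest's RNA, an unchanged dendritic-specific gene would gain about 1.5-fold.

So the CD14+ emigrants may be essentially one subset, and I need to sort CD14+CD1c+ cells from both preparations. I'll set fluorescence-minus-one boundaries for each and include dim positives, since CD1c slips a little in culture. I'll also keep the digest's CD1c− cells as a macrophage reference. Because other labs get mixed results, I'll digest the spent dermis too, where CD1c− cells should remain while being scarce in the medium.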